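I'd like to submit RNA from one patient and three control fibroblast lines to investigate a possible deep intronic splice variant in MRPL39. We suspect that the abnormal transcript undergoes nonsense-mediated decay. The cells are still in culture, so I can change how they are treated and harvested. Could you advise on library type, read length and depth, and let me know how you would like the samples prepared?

I'd use stranded poly(A) mRNA libraries with 2 × 150 bp reads, aiming for 80 to 100 million read pairs per sample. Submit all four lines with and without cycloheximide, which blocks nonsense-mediated decay, making eight samples.

1. Grow mycoplasma-free cells at similar passage in the same medium to 70 to 80% confluence, allowing one T75 per condition.
2. Treat one flask per line with 100 µg/mL cycloheximide for 4 to 6 hours, and the other with vehicle.
3. Rinse with PBS, lyse directly in the flask and extract all samples together using a column kit with DNase treatment.
4. Send about 1 µg of RNA in nuclease-free water on dry ice, ideally at 50 ng/µL or more, with a RIN of at least 8.
5. Include the treatment details, variant coordinates and any heterozygous coding SNPs, which can reveal loss of one allele's transcript.

The result to look for is a patient-specific pseudoexon or junction that increases with cycloheximide. Keep some RNA for confirmation by RT-PCR, and check before shipping that the treatment raised a known decay target, such as the SRSF2 NMD isoform.

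If you already have a candidate position, RT-PCR across the flanking exons with Sanger sequencing may answer the question more cheaply. Freeze spare untreated pellets for an MRPL39 western too.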